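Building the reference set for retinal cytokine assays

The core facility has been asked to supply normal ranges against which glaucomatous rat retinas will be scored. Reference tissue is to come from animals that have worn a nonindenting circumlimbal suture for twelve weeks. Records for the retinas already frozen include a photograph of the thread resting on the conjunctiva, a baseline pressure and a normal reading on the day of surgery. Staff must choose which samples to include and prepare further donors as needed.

1. Keep the existing samples out of the normal ranges. A resting loop can cause sustained hypertension within three to five weeks, even in adults, so these retinas may carry the very cytokine changes you want to detect.
2. Tie new donors' loops very loosely, and redo any without visible gaps over the conjunctiva after knotting. Snug loops also admit forceps and read normally at first, so those checks cannot replace looking.
3. Model the slack on photographed pilot eyes that kept normal pressure for five weeks or more. Supporting data are sparse and specify no gap size.
4. Take awake pressures weekly at a set hour until harvest, because some loose loops also fail. Budget extra animals, as paired eyes tend to fail together.
5. Fix eligibility before assaying, so results cannot sway selection. Require at least 80% of readings below 20 mmHg, check this limit against colony baselines, review individual trends and log rejections.
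6. Never add snug-loop tissue to the tight-suture group, because their cytokine responses can differ despite similar cell loss.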